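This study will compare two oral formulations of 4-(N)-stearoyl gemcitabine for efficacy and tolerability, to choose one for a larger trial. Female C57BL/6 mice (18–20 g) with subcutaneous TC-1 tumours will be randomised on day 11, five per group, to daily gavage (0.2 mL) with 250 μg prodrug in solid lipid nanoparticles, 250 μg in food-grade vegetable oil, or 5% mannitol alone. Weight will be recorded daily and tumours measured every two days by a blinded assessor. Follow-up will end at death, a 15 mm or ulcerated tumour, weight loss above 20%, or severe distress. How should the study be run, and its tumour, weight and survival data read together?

I'll follow the dose from the bottle, where both preparations need to contain 1.25 mg/mL. This waxy prodrug could settle in oil or remain in the syringe, making underdosing look like good tolerability. Losing a few percent wouldn't matter, and consistent mixing with an assay of the first and last delivered doses would exclude a large shortfall.

Next it reaches the stomach with 0.2 mL of oil, roughly 10 mL/kg and 1.6 kcal, or about a seventh of daily energy intake. That is a generous volume, but mice generally compensate by eating less chow. I might expect soft stools, but hardly 20% weight loss or death from food oil itself. Aspiration is a separate accident, recognisable from breathing and necropsy. Serious illness in that arm would therefore point mainly to the drug as delivered in oil.

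The prodrug can then pass out unabsorbed, release gemcitabine at the gut lining, be inactivated after cleavage, or reach marrow and tumour. The formulations may divide it differently, which is the comparison I want. At the final readout, though, sick mice may grow smaller tumours, and removing one of five can shift the mean considerably. The planned measurements can reveal both effects if I keep each animal's records together.

I'd run the study as designed, with verified doses, identical endpoints, a recorded reason for every removal, and necropsy including gut and lungs. I'd plot each mouse's tumour and weight together, allowing for tumour mass, and compare group tumour sizes before removals begin. Survival should count every endpoint, with tumour size or ulceration distinguished from toxicity and dosing accidents. Small tumours with wasting and early removal indicate an intolerable regimen, while stable weight with control-like growth indicates inactivity. I'd advance the formulation that delays growth and extends time to endpoint while preserving weight, treating a close result as unresolved.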